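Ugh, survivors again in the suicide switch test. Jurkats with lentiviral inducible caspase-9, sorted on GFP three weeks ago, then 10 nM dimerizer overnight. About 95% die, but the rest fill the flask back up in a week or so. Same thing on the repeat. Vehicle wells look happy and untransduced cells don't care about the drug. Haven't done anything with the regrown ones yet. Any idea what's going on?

Most likely your survivors express too little iCasp9, through silencing or weak integration sites. A 5% tail is common three weeks after a bulk sort. Run the regrown cells on flow beside untreated ones, and rechallenge with 1, 10 and 100 nM.

- If they're GFP dim or negative, re-sort the original line for the brightest 10% just before testing. For lasting stability, screen clones or use EF1α with a 2A-linked selection marker.
- If about 95% die again, expression probably fluctuates, so try 48 to 72 hours with fresh drug.
- If they're bright and resistant, check iCasp9 by blot and sequencing. If it's intact, suspect an apoptosis block such as high XIAP.

Freeze some survivors now. More dimerizer rarely helps, since 10 nM is normally saturating.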